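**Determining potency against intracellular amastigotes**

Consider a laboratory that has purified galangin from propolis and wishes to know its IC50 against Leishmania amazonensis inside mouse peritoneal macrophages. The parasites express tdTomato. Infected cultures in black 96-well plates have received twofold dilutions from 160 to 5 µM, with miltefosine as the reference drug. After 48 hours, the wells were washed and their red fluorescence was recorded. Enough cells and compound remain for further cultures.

This IC50 should be obtained by counting stained amastigotes. Galangin is a flavonol aglycone, and although such compounds fluoresce mainly green, they can produce red background in macrophage cultures at tens of micromolar. Washing and blank subtraction may leave it in place. The reader records the extra light as surviving parasites, which understates inhibition and can flatten the curve entirely. Spectral overlap from cell-associated compound is the likely, but unproven, cause.

1. Follow an untreated infection over time to choose the endpoint. A 48-hour treatment is reasonable, but signal may decline after the second day of infection.
2. Infect and treat chamber slides alongside fresh plates.
3. Fix the slides, stain with Giemsa or Diff-Quik, and count amastigotes in 200–500 macrophages per culture under oil immersion.
4. Calculate the infection index as percentage of macrophages infected × mean amastigotes per infected macrophage. Inhibition is 100 × (1 − treated index/vehicle index). Fit the IC50 by nonlinear regression.
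5. On the plates, read washed, treated, uninfected macrophages at every concentration, since cell-free blanks miss retained compound. Flag doses where background exceeds vehicle variation or infected-well signal rises with dose.
6. For unflagged doses, calculate 100 × (1 − treated signal/vehicle signal) from background-corrected readings. Fit a fluorescence IC50 only if those doses bracket 50%. Otherwise, report just their inhibition values.
7. Confirm that both readouts agree for miltefosine. This validates the reporter but does not clear galangin.
8. Measure macrophage toxicity over the same exposure and report CC50/IC50. A ratio near or below one suggests that host damage may explain the effect.

Evidence on where interference begins is limited, so each laboratory must find the threshold for its own cells and filters. Subtracting dose-matched cell blanks may help, but should be trusted only after comparison with counts. Success against free promastigotes does not validate the intracellular assay.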